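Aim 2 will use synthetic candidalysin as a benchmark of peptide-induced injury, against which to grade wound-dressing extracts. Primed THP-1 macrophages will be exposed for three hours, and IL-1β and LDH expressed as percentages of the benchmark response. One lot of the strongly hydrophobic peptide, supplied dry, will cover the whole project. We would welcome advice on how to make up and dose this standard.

Review. Lot variation, the familiar weakness of a standard, is dealt with by the single purchase.

However, this reference material resists water, and its solvent is undecided. An incompletely dissolved standard delivers less than its stated strength, while its residue may stimulate cells separately.

Given the customary water, candidalysin can remain largely microparticulate. A weak benchmark would inflate every dressing's score, and its IL-1β could reflect NLRP3 activation that is probably due to particles. As published experience is inconsistent, the proposal should include verification.

Please specify dissolution of the powder in neat DMSO at 1 mM, with 1% final DMSO in standards, extracts and controls, and evidence that the cells tolerate it. Pilot 0.1–10 µM, and fix the benchmark where IL-1β is still climbing, probably near or below 1 µM. Require that working dilutions show no microparticles at 200×, beside vehicle and a soluble peptide, before the response is described as peptide-induced injury.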